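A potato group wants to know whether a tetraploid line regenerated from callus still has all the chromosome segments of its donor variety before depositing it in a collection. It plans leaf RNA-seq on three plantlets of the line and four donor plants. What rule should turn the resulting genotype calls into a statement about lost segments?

The customary rule accepts a loss only when all three plantlets show it, which wrongly treats real differences among plantlets as errors. Such differences are documented for one chromosome of a triploid banana line. Potato lies outside that evidence, but should not be presumed exempt.

A homozygous call can come from sparse reads or from a real change in the tissue. Sparse reads produce scattered calls, whereas a lost segment produces a run across adjacent genes. Position can thus separate the two within a single sample.

Agreement adds a further condition, that every sampled plantlet is a carrier. At carrier frequency f, this has probability f³. A loss in half the line would pass only one time in eight.

The rule should therefore rest on neighbors. At sites heterozygous in all donors, with depth above 10 and over five reads per called allele, plot each plantlet's homozygous calls separately. Keep runs exceeding the donor-against-donor background. Before depositing the line, test those runs in DNA from dozens of plantlets, and from several organs of a few.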